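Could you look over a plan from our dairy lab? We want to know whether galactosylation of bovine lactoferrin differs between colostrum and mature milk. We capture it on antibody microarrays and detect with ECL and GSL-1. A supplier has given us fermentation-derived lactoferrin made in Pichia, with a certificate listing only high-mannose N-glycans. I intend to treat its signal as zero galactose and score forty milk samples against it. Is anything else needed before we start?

Measure the Pichia material against buffer before trusting it. High-mannose yeast glycoproteins can bind ECL, GSL-1 and EEL, with the first two sometimes reading higher than on galactosylated protein, so your zero could erase real positives. Findings are limited and differ between labs, which makes your own check essential.

Build the baseline from milk lactoferrin digested with β1-4-galactosidase for ECL, or α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Verify removal and equal capture, then use the digested mean plus three standard deviations. Milk lactoferrin also carries high-mannose glycans, so require positives to lose signal on digestion.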